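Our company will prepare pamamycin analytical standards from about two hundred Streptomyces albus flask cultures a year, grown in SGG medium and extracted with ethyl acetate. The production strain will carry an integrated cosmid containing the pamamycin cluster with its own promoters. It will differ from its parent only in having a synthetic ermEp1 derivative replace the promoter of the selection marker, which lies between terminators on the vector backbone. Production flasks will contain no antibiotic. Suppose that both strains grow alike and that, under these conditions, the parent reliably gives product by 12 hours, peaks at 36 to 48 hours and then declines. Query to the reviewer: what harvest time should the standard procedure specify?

A harvest time can be carried from one strain to another when the difference between them is unlikely to affect when the product is made or lost. So we begin with what the new promoter actually controls. It drives the selection marker, while the pamamycin genes keep their own promoters and should respond to the same signals as before. Transcription can sometimes run onward into neighbouring genes, but this marker sits on the backbone between terminators. Even allowing for slight leakage, there is little reason to expect a shift in production.

Next, consider whether the amount of marker protein matters. Too little could slow the cells under selection, but the production flasks contain no antibiotic. Too much could drain resources and delay the culture, but the two strains grow alike. You might also wonder whether the cosmid will be lost without selection. Because it is integrated, it is copied with the chromosome, and the parent already produces reliably under these same conditions.

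That leaves choosing a point on the parent's curve. Product is present at 12 hours, but it is still accumulating, so harvesting then would sacrifice yield. After 48 hours it is declining. The middle of the peak leaves six hours on either side for flasks that run a little fast or slow, which is useful over two hundred cultures a year. The proportions of the different pamamycins may vary with culture age, but a fixed time helps keep them consistent, and a standard's identity and purity are assigned after purification anyway.

Specify harvest at 42 hours after inoculation, with an acceptable window of 36 to 48 hours. I am confident that the parent's timing will carry over to the production strain.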